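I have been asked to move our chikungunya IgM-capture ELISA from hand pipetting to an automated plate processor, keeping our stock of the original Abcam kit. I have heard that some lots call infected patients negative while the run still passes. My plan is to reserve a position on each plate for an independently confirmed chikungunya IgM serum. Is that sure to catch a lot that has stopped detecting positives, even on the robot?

Yes. The robot changes none of the chemistry. This kit's controls give signal without antigen or detection antibody, so they pass when weak detection antibody wipes out patient signals. My serum needs the same reagents as the patients and will go negative with them.

Partial sensitivity is another matter, since one serum can pass in an assay that misses most positives. I will therefore qualify each lot on several known positives, from weak to strong, and program the processor to block negatives whenever my serum fails to read positive.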